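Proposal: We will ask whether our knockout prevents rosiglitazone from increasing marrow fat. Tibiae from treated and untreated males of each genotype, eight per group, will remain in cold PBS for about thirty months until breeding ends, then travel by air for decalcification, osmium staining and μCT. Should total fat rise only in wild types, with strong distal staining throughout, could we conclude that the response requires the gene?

Review: The claim rests on finding little material inside an enclosure after long handling. An enclosure can be nearly empty because it never filled or because it opened, and measuring the contents cannot tell these apart.

Here the proximal cortex may rupture and release marrow. This occurs in long-stored, flown tibiae, though the contribution of either circumstance is unproven. A few ruptures among treated knockouts could lower proximal and total fat enough to erase a real response, and you would credit the gene. Strong distal staining would be expected either way, because the loss leaves that region's fat unchanged.

Please add blinded scoring of cortical integrity in cross-sections, before contour interpolation can bridge any gaps. Require a split wall with missing or escaping marrow, since sparse staining may be natural. Tabulate ruptures by group, compare ruptured and intact bones regionally within groups, and base proximal and total results on intact ones. If no treated knockout bone is intact, report those values as lower bounds and leave the gene's role undecided.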